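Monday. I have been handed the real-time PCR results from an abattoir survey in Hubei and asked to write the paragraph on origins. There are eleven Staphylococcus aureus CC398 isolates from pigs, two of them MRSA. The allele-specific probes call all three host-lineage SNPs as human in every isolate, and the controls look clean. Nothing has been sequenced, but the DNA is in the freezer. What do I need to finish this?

Writing "acquired from people" could invent a transmission event. These probes only exclude the classic livestock clade, and China's separate animal-adapted lineage, MRSA included, also reads as human. Repeating the PCR cannot help. I need to sequence the DNA and build a recombination-masked core tree with international references and Chinese animal and human genomes, including methicillin-susceptible ones. If ours sit firmly in the regional animal clade and lack the full scn, chp and sak set, I will call them regional livestock. For support I should look to tet(L), since missing tet(M) settles nothing.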